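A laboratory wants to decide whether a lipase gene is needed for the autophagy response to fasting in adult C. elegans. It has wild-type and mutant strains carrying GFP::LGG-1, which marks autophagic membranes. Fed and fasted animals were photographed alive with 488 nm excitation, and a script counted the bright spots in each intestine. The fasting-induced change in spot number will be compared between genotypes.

Gut granules fluoresce without any tag, and a spot counter can mistake them for autophagosomes. Ignoring overlap, the count is N = A + G, where A represents labeled autophagic structures and G represents granules. Fasting therefore gives ΔN = ΔA + ΔG. Since diet and genotype may alter granules, subtracting one constant cannot recover ΔA.

We need a treatment that drives G toward zero while preserving A. Brief heat fixation nearly abolishes granule fluorescence, and reporters anchored in autophagic membranes generally survive it, giving N ≈ A.

Cover rinsed, levamisole-free adults with about 1 ml of 95°C water, then cool promptly. Find the shortest sufficient exposure between a few seconds and a minute.

Both premises rest on sparse evidence, so test them for each group at constant microscope settings. In untagged intestines, (fixed − background)/(live − background) should be far below one. In tagged animals, granule-free regions should show similar puncta live and fixed. Soluble GFP is poorly preserved, so avoid normalizing to the diffuse cytoplasmic signal. Then recount and compare ΔN between genotypes.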